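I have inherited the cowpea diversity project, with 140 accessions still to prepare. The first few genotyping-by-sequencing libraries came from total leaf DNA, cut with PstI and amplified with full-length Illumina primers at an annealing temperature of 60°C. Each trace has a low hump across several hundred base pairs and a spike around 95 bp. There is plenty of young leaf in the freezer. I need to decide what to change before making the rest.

My first thought is dimer, but length cannot tell me what made the spike. Leaf extracts contain many copies of the organelle genomes, and long primers may bind these through partial matches. The product would need no adapters, so it could be shorter than any real library molecule. In common bean, a similar peak most likely depends on mitochondrial DNA. That knowledge covers one species and one library design, and the mispriming is inferred, so I must check cowpea myself.

First I will take six inputs through the existing protocol: total DNA, purified nuclear, chloroplast and mitochondrial DNA, lambda DNA and water. If lambda or water gives the spike, I will investigate reagents. If only total and mitochondrial DNA give it, mitochondria are the likely source. Chloroplasts get their own tube because abundance does not prove responsibility.

If the answer is mitochondria, extra bead washes would come too late, since the short product competes throughout PCR. I would do the following instead.

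1. I will grind frozen young leaf and resuspend it in 100 mM Tris-HCl at pH 8 with 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent opens organelles while the nuclei can still be pelleted.

2. I will spin for 10 minutes at 200 g, pour off the released organelle DNA and extract from the pellet.

3. After digestion and ligation, I will denature for 2 minutes at 95°C, alternate 20 seconds at 95°C with 20 seconds at 72°C, and finish with 5 minutes at 72°C. This should destabilize partial matches, provided our primers anneal that hot. I will start at 24 cycles, aiming for enough yield without a drift toward small fragments.

4. I will look for a smaller spike and an intact hump on unselected material, since sizing would conceal a failure.

5. Only then will I gel-select the pool at roughly 200 to 500 bp.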